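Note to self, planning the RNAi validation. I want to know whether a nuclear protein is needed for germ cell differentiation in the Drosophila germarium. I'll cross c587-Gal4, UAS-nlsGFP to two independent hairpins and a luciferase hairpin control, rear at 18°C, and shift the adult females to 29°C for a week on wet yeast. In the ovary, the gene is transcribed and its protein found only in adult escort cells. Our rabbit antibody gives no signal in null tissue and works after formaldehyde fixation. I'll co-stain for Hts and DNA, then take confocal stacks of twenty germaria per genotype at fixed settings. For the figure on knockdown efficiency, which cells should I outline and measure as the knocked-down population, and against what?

Start with where the driver and the protein overlap. The c587 driver marks escort cells and also early follicle progenitors, but your protein occurs only in escort cells. Outlining every green nucleus would therefore include cells that never had it. Germ cells are where you expect the phenotype, but they have no protein to lose, so neither they nor follicle cells can serve as an untreated reference.

Now consider the week at 29°C. After only a day, a stable nuclear protein could linger despite good silencing. After several weeks, depletion would probably have levelled off, while the most affected cells might have died, leaving survivors that understate the knockdown. A week is a reasonable middle, although missing escort cells would change how you read it.

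Could rearing at 18°C mislead you? Gal4 retains some activity there, but the gene is expressed only in adult ovaries, so earlier silencing has little to act on. Competition for Gal4 is also a small worry, because the luciferase control carries the same number of UAS constructs. The blank null tissue answers the question of antibody specificity.

Fixed settings help only within the detector's range. Too little gain buries a partial knockdown in noise, and too much clips the control and shrinks the difference. Set them on the controls, comfortably below saturation. Twenty germaria should reveal a substantial loss, provided they come from several females.

So outline the GFP-positive escort cell nuclei in regions 1 and 2a, anterior to the first follicle cells, using GFP, DNA and Hts with the antibody channel hidden. Measure their mean antibody intensity, subtract background from nearby germ cell nuclei, and average per germarium. Compare each hairpin against the same escort population in luciferase controls shifted, stained and imaged alongside it. As your one check, count escort nuclei per germarium, so that lost cells or lost GFP cannot quietly bias the sample. I am confident that this ordinary comparison is the right one.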